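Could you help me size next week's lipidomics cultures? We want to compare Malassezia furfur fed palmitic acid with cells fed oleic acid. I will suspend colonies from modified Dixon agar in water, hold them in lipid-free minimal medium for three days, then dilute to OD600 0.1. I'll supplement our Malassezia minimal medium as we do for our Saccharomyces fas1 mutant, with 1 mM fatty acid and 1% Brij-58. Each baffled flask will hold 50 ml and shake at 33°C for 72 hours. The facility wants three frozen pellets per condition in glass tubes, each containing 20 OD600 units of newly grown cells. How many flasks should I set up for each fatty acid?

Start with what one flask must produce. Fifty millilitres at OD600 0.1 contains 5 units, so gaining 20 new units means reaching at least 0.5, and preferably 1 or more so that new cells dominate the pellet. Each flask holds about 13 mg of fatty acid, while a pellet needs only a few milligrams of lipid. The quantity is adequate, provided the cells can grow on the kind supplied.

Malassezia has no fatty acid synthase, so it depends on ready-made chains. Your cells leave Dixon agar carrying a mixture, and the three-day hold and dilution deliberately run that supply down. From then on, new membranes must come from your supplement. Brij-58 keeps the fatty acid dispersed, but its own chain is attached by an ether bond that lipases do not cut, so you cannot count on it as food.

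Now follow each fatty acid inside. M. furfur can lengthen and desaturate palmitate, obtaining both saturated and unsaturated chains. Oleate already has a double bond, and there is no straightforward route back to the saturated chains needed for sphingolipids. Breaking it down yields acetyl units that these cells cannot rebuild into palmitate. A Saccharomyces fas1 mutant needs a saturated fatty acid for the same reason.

All of this assumes that Malassezia behaves like your fas1 mutant, both in the chains it needs and in its ability to grow with Brij-58. The second assumption matters more, because both conditions depend on it. Nothing in the metabolic argument warns of an exception for a detergent.

The exception came to light only through experiments on this yeast. Once starved of lipid, M. furfur typically grows on neither acid in Brij-58, for reasons still unknown. With 1% Tergitol NP-40 as carrier, it grows efficiently on either. That includes oleate without added palmitate, despite the concern about saturated chains, so there is no need to blur your comparison with a mixture. The evidence across strains is thin, but a small culture with and without each acid would show how yours behaves.

Change the carrier to 1% Tergitol NP-40 before choosing a flask count, because the Brij cultures are likely to produce no new cells. Measure the yield on each acid separately, alongside Tergitol alone. If 50 ml gains comfortably over 20 OD units, set up three flasks per acid.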